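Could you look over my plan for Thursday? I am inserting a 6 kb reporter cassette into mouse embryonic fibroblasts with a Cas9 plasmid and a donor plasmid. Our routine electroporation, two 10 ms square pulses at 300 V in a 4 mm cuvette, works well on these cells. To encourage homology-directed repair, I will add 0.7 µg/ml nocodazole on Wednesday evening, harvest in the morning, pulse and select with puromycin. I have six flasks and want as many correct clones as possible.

Change the voltage first. Overnight nocodazole makes fibroblasts much more sensitive to pulses, so your routine 300 V could kill most of them.

Limit the arrest to 15 hours. Suspend two million cells in 250 µl Opti-MEM with 20 µg clean plasmid, and start at 250 V, keeping two 10 ms pulses 10 seconds apart. Most cells should survive. Pilot 225, 250 and 300 V alongside equally seeded, arrested, unpulsed cells, and choose whichever gives the most live transfected cells the next day.

I would also try skipping the arrest, which adds little knock-in. Pulse untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette, using 7 µl of 2.5 mg/ml stock in 250 µl total. Plate without drug and change the medium after 15–18 hours. Apparent knock-in may rise roughly fourfold.

That estimate rests on one reporter line, and results vary between labs, so include a matched DMSO cuvette before committing all six flasks. After about ten days, amplify and sequence both junctions, because puromycin resistance does not prove correct insertion.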